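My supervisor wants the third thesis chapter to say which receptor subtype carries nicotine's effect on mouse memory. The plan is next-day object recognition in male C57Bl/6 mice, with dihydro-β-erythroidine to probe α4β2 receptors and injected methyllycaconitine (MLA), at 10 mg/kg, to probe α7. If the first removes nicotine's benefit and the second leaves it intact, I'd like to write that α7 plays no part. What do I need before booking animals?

That sentence assumes MLA will have blocked the receptors. It does so well in vitro, but the thin evidence available puts its occupancy in mouse brain at about a sixth at my dose. With so many receptors free, nicotine could go on using α7. A block in the other arm wouldn't settle it, since both subtypes might be needed.

MLA also gives different results from one lab to another, so my first cohort should test the regimen itself. I'll compare vehicle, a known selective α7 agonist, and the agonist after MLA, copying the route, intervals and task planned for nicotine. If the agonist keeps its advantage, nicotine surviving MLA would tell me nothing.

I could also build the α7 arm around measured brain occupancy. NS-6740, a silent agonist that desensitizes the receptor while barely opening it, occupies almost the whole population at 10 mg/kg subcutaneously. I'd inject it 40 minutes before training and give the agonist 10 minutes later. I'd need NS-6740 alone too, ideally at a delay short enough for untreated mice to remember, or I might mistake general impairment for a specific block.

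Is that sure to work? I can rely on the high occupancy, and on this schedule abolishing the benefit of BMS-933043, at 0.3 mg/kg subcutaneously, in my strain, sex and task. Against nicotine it is only worth a try, because carryover to other agonists isn't established. Nor is it established that it blocks behavior better than MLA, and a properly controlled block by either would support a role for α7.

I'll book the validation cohort first and pilot NS-6740 beside it, with BMS-933043 as the reference. Any negative MLA result without verified blockade goes into the chapter as inconclusive, with α7 still in contention.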